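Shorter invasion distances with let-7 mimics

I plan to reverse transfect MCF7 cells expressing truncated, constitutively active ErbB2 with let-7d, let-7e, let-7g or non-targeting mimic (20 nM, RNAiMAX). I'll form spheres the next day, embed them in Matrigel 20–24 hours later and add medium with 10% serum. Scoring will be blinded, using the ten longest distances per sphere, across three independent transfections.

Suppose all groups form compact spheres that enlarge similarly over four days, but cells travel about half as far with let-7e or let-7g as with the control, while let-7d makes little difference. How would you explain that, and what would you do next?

Shorter distances could simply reflect fewer or sicker cells, but that would need poorer growth or sphere formation. Your spheres are equally compact and enlarge similarly, so this is an unlikely explanation for a twofold difference. The non-targeting mimic accounts for the transfection itself, and blinding protects the scoring.

The let-7d result is less informative. All three miRNAs share a seed and should have largely overlapping targets, but differences elsewhere in their sequences can alter Argonaute loading and target pairing. Let-7d could therefore be a weaker repressor of the relevant transcript, or just a less effective mimic.

I would first compare the three with a let-7 reporter and a short dose series, treating each transfection as the replicate. Next, I would measure candidate targets such as HMGA2, RAS and MZF1, a transcription factor linking ErbB2 to cathepsin B, alongside truncated ErbB2 and phospho-ERK. The best candidate will fall with let-7e and let-7g but much less with let-7d. Test whether knocking it down shortens invasion, and whether a version lacking its let-7 sites restores invasion in the presence of mimic.

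The best explanation is that let-7e and let-7g suppress invasion largely independently of growth, probably by repressing part of the invasive programme downstream of ErbB2. The rescue experiment is the step that would identify the responsible target.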